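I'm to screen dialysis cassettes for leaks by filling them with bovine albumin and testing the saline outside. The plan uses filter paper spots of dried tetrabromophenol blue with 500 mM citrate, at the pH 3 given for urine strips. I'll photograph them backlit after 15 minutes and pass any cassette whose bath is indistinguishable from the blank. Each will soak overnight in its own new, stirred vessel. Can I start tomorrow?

Carryover between cassettes would be most people's concern, but no vessel is shared.

What bothers me is that a pass means seeing nothing, with a detector whose recipe was written for a different product. Conditions that keep an indicator's background pale can also blunt its response on paper. Why is unresolved, and a clean background says little about sensitivity.

Here both the strip pH and the concentrated citrate work against me. A small leak could disappear into the scatter of the blanks, and I'd pass a faulty cassette.

Raising the pH from 3 to 4 can double or triple this dye's slope on filter paper, so tomorrow goes to calibration. I'll dry 5–10 mM dye separately from 100 mM citrate and run triplicate standards at pH 3, 4 and 5. I'll also try 10 mM citrate, which can be about twice as sensitive as 500 mM. Its shorter linear range, to about 750 mg/L, hardly matters for traces in unbuffered saline. After rechecking the pH at the chosen strength, I'll confirm that bath saline spiked at the smallest leak we care about reads clearly apart from the blank.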